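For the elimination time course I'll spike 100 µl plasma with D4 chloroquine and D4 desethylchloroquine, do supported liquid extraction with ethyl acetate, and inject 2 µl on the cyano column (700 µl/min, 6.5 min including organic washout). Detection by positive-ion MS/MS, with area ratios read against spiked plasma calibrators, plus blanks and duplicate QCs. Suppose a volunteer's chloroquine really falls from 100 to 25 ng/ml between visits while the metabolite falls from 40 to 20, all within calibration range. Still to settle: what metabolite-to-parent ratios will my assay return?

Each analyte is measured against its own deuterated analogue, added before extraction. The D4 compounds extract and ionise almost identically to their unlabelled partners, so losses and variation in injection largely cancel in the area ratio. Separate plasma calibration curves then convert those ratios to concentrations, accounting for any difference in response between parent and metabolite.

Desethylchloroquine is more polar and may extract less completely into ethyl acetate. Could that lower the metabolite-to-parent ratio? It would need to be lost to a different extent from its own internal standard, and differently in samples and calibrators. There is no reason to expect that here. Even at 50% recovery, both analyte and standard signals would halve and leave their ratio unchanged. All four concentrations are within the calibrated range, so the assay should return values close to the true ones.

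At the first visit, the ratio will be about 40/100 = 0.40. At the second, it will be about 20/25 = 0.80. These are mass concentration ratios. Using molecular weights of about 320 for chloroquine and 292 for desethylchloroquine, the molar ratios are about 0.44 and 0.88.

Ordinary assay imprecision might move each ratio by roughly 10%, far less than the change between visits. The ratio will therefore approximately double, because the parent falls to a quarter of its earlier concentration while the metabolite only falls by half.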